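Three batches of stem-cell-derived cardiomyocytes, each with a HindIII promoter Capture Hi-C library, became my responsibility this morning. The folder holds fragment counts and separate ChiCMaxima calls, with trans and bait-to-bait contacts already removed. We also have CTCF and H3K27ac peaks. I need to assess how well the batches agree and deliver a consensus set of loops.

The routine approach is to intersect fragment IDs, which scores a peak displaced by one fragment as a failure. With so few ligation products sampled, such displacement is common. I'd expect under 10% exact agreement even from sound batches. GOTHiC might reach half, but that wouldn't establish better loops.

What matters most is my matching rule. For each call, I'll record how far away the closest call for that promoter lies in each remaining batch. A histogram of those gaps will guide the tolerance, with 20 kb, about five fragments, as my first choice. The consensus will require support within that distance in all three. My summary will show strict and relaxed agreement, each divided by the originating batch's total calls.

This hasn't worked equally well in every lab, so I need checks. I'll look for unmatched calls on shared peaks in quantile-normalized, smoothed profiles. Under both rules, I'll also divide the fraction of other ends overlapping CTCF or H3K27ac by that among all mappable non-bait fragments. Finally, I'll warn everyone that 20 kb is too broad to name a particular enhancer.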